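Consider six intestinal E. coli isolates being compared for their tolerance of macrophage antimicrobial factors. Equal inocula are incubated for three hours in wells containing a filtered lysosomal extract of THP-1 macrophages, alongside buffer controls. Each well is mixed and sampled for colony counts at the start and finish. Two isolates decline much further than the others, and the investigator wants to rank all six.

Counts of this kind reflect the balance of division and death in the sampled liquid. With intact macrophages under continuous gentamicin, there is a further loss: bacteria that exit alive are killed by the drug and appear to have been cleared. Release must then be measured during a brief antibiotic-free interval. A filtered extract, however, contains no cells to leave, and mixing makes every survivor available for sampling. Divide each final count by its starting count, normalize to the buffer control, and rank as usual. The two isolates are the most susceptible to the extract.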